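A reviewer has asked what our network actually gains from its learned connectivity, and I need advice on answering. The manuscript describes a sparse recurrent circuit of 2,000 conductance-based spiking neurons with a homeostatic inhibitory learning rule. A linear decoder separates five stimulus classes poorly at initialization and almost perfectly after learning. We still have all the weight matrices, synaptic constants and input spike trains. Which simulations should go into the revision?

Inhibitory learning changes two things together: the overall strength of inhibition and its allocation to individual neurons. The first can account for nearly all of a decoding gain. A weight shuffle disrupts the second and may destabilize firing, so its failure would not answer your reviewer.

Instead, reproduce the overall strength in an untrained circuit. For each synapse class, multiply mean peak conductance, including weights, by decay time and by the absolute difference between resting and reversal potentials. Divide the inhibitory product by the excitatory product to get g. Redraw weights from the initialization distribution, multiply inhibition by g_final/g_initial, and replay your inputs with learning disabled.

Show that stimulus-driven rates, spike irregularity, correlations and principal component variances agree with the trained circuit, retuning g against them if needed. Refit decoders for the frozen initial, trained, rescaled and shuffled circuits, and plot their test accuracies across seeds. The fraction beyond balance is (trained − rescaled)/(trained − initial).

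Your almost perfect decoding could conceal a real contribution from connectivity, so include a noisier version of the task.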